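Dear colleague,

A faint peak that returns in every PCR looks like proof of low-level splicing. With the plant message bZIP60, though, even unspliced template produces it, probably through a hairpin-induced copying error. Template-free blanks stay clean, because the artifact needs something to be made from.

Likewise, a chemist who couples two pure amino esters with heat and excess base may recover several stereoisomers. Probably the base loosens protons at the stereocentres as well as promoting coupling. Each procedure adds diversity of its own, which brings me to your plan.

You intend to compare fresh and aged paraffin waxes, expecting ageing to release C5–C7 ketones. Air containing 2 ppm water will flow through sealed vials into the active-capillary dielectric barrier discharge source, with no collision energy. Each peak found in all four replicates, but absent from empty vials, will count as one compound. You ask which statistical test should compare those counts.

Your counting rule sits downstream of a reactive step. Anything that step makes from the sample will be reproducible and absent from blanks, so it will pass both filters. The discharge is your polymerase or hot base, and the ketones are its raw material. One ketone will give several peaks, while different ketones share some, such as m/z 45. You would describe a collection of light compounds and miss the real ones.

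Dry air does not simply switch this source to intact NO⁺ adducts. It supplies an m/z 29 ion, probably N₂H⁺, whose proton arrives with enough energy to fragment small ketones almost wholly. Your full scans would effectively be collision spectra.

Subtraction rescues the PCR, but cannot restore missing molecular ions. Put three quarters of the carrier through pure water, keep it steady, and give it at least eight minutes. Verify with pure 2-hexanone that 101 and its hydrate predominate. Count each such pair once, and then we can choose a test.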